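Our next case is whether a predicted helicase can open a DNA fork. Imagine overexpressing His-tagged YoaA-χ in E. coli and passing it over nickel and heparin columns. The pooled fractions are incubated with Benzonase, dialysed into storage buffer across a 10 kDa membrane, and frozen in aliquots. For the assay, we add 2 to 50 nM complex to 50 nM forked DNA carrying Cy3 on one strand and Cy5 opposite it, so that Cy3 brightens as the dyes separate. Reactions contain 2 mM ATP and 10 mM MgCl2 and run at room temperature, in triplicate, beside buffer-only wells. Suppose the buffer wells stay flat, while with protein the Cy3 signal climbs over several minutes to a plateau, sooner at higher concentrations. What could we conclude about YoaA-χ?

I'll trace what ends up in the well. The columns enrich YoaA-χ, but Benzonase goes in after both of them. Its subunits are about 30 kDa, so the 10 kDa membrane retains it while the small digestion products escape. It survives freezing and enters the assay with every aliquot, where 10 mM magnesium supports its activity.

The fork then has two possible fates. It can be unwound, or it can be cut into fragments too short to stay paired. Either separates Cy3 from Cy5 and gives a rise to a plateau, and adding more complex adds proportionally more nuclease. Buffer wells contain neither enzyme, so they cannot distinguish the two. Could the carryover be too small to matter? Each well holds only picomoles of DNA, and a dose meant to clear nucleic acid from a preparation could readily digest that even after substantial dilution.

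I therefore could not conclude that YoaA-χ unwinds DNA. Digestion is the likeliest source of much or all of the signal. I would omit ATP, expecting the rise to persist, and check for fragments on a denaturing gel. Then I would repurify with Benzonase added before the columns or omitted, and require ATP-dependent release of intact strands that an ATPase-dead mutant fails to produce.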